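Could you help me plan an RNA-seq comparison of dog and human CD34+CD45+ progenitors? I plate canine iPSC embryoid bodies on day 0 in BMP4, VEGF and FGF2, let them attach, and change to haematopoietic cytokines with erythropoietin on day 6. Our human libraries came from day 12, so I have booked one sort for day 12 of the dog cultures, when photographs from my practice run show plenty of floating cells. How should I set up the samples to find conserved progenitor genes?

In dog cultures like these, CD34+CD45+ cells appear around days 6–7, as round cells first detach, and can vanish by day 9. Your day 12 floating cells would probably be largely erythroid, so differences in maturation could masquerade as species differences.

Aim for day 7, counting from plating. If possible, first stain floating and adherent cells separately each day on days 5–9. Choose the day with the highest yield, calculated as viable cells per well multiplied by the double-positive fraction. This check matters because the timing rests on one protocol and apparently one line.

For your single booking, stagger platings to reach days 6, 7 and 8 together. As precautions, retain floating cells at the day 6 medium change and pool the supernatant with gently dissociated adherent cells at harvest. Sort live, single, double-positive cells. If you need more RNA, add wells rather than days.

Plate some cells in methylcellulose and score colonies after 14 days. Expect primitive-like progenitors, and match them to human samples by stage and colony potential before comparing genes.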